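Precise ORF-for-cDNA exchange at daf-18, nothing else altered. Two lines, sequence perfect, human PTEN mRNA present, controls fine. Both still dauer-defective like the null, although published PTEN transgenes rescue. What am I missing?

The problem is probably your expression layout. PTEN cDNA between the daf-18 promoter and 3' UTR can give full-length mRNA yet behave like a null, even though PTEN can substitute at single copy. Too little protein is the likely but unproven reason. Rescuing transgenes use the unc-54 3' UTR, are usually multicopy and often have introns in the vector.

Rebuild as daf-18 promoter, GFP::T2A, PTEN with its stop codon and unc-54 3' UTR, leaving the loxP-flanked neomycin resistance and pharyngeal GFP cassette downstream. Copy the whole layout, since the UTR alone may not be enough. Rescue may be partial, and is surer for salt attraction than for dauer formation, so check both.

I would also run a PTEN western, with the null as a negative control and a published rescuing strain as a positive if you can get one. Add qPCR against N2 using a shared UTR. If protein is scarce after rebuilding, try codon optimization and about three synthetic introns, one near the start. If that version is expressed but misses tissues where DAF-18 normally appears, restore the native introns, which may contain regulatory elements. If expression looks right and rescue still fails, PTEN may need a higher dose, so try a single-copy insertion with a strong, broad promoter such as eft-3, keeping the published transgene design as your fallback.

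When retesting, score in a daf-2 background at 25 degrees, with daf-2 alone and the double mutant alongside, and use 1% SDS survival to distinguish true dauers from partial ones. Use animals from homozygous mothers, because maternal daf-18 can rescue and make a dead construct look functional.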